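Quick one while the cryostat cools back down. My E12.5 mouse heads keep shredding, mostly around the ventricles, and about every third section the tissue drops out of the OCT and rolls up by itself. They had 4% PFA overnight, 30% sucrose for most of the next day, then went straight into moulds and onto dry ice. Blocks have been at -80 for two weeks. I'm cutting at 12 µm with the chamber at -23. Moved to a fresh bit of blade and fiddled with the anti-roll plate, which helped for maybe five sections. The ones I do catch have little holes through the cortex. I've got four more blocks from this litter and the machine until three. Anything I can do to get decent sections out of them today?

Try cutting warmer first. Set the chamber and specimen head to about -18, give the next block 30 minutes to equilibrate, and cut at 16 to 20 µm with a slow, even stroke. Put the other blocks in the chamber now if you plan to cut them today.

That should reduce the shredding, but the dropout suggests an embedding problem too. Going straight from sucrose leaves a film that stops OCT bonding, and the ventricles have little support. Catch the OCT edge with a cold brush, pick up promptly on a room-temperature charged slide, and dry for an hour.

The cortical holes are probably ice damage from incomplete sucrose infiltration or slow freezing, especially if the heads never sank. Check your first warmer section under a microscope. Cracks parallel to the blade suggest it's still too cold or something is loose, while rounded holes throughout mean ice damage, which is permanent.

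If two blocks both fail, save the other two. Thaw one in cold 30% sucrose, leave it overnight or until sunk, then give it an hour or two in 1:1 sucrose and OCT and 30 minutes in OCT. Freeze in fresh OCT in isopentane on dry ice, and do the last one if that cuts well. Existing holes will remain, but the sections should hold together better.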